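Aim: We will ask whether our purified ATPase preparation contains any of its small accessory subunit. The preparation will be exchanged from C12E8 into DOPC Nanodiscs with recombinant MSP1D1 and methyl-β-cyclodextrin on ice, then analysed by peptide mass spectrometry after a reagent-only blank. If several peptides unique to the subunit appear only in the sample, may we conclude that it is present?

Review: Carry-over is the customary objection, and the preceding blank answers it. I also note an abrupt assembly step at low temperature, where rearrangement may lag and leave imperfect particles. With cyclodextrin, cold DOPC does form fewer, less uniform discs, probably because lipid exchange cannot match detergent capture. Work that needs good discs therefore uses 10–15 minutes at about 30 °C.

That effect could alter your answer only if it depended on particle yield or shape. Poor assembly might lose some subunit, but it cannot create that subunit's peptides. The positive result you describe would establish its presence however irregular the discs were. Carry out the exchange on ice as planned, digest the sample and report the identification.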